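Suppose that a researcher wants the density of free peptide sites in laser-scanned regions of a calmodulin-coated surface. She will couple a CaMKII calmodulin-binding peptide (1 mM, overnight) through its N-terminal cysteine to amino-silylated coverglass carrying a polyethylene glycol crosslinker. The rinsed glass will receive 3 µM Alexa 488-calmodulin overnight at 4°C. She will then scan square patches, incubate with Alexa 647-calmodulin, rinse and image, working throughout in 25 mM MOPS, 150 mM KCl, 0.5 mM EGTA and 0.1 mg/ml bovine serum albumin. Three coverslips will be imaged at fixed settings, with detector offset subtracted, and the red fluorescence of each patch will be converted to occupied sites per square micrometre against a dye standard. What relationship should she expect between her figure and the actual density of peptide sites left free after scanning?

The buffer contains 0.5 mM EGTA and no added calcium. Calmodulin grips the CaMKII peptide only in its calcium-loaded form, in which both lobes open to expose the hydrophobic surfaces that wrap around the target helix. EGTA will hold contaminating calcium at roughly nanomolar levels or below, far short of the approximately micromolar concentrations needed.

This matters because the method assumes that every free peptide captures a red calmodulin and keeps it through the rinse. With calcium, the affinity is nanomolar or tighter, and that assumption is reasonable. Without it, binding is weaker by many orders of magnitude, and any loosely associated protein will largely wash away. The peptide can raise calmodulin's affinity for calcium, but not enough to rescue binding at trace calcium with this excess of chelator.

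Both labelling steps therefore fail. Little Alexa 488-calmodulin will remain specifically bound after loading, so nearly all the peptide sites will be free before scanning begins. Alexa 647-calmodulin will then fail to mark those sites. Whatever red fluorescence remains will mostly reflect nonspecific adsorption and background, which the laser may itself alter. Fixed settings, replicates and a dye standard can make this measurement reproducible, but cannot turn it into a count of peptides.

She should expect her figure to fall far below the actual density of free sites, probably near background, with no dependable proportionality that would allow a correction.

To make the measurement work, she should replace the EGTA with about 0.5 to 1 mM CaCl₂ throughout loading, scanning, probing, rinsing and imaging. Peptide glass never loaded with green calmodulin will show the full binding capacity, while unscanned regions will show the baseline from exchange and incomplete loading. A final EGTA wash should remove the red signal, confirming that it represents specific, calcium-dependent binding.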